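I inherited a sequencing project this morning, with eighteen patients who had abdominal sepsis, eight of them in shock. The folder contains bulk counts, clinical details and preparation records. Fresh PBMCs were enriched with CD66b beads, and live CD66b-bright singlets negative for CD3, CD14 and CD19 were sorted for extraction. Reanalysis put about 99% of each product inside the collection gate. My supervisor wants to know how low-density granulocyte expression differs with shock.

Can I take the cell label at face value? I would hesitate if the bead eluate had gone straight into lysis buffer. From septic PBMCs, that fraction can include CD66b-dim CD14⁺ monocytic cells, which pass as CD66b-positive and contribute disproportionate RNA. These libraries, however, came from bright, CD14-negative singlets. The sort excluded that population, and the purity figure refers to the same gate. I can call them low-density granulocytes and run the standard comparison.

I will begin with library depth, mapping rates and RNA quality, then use a principal component plot to look for outliers and batch structure. I also need to check that the shock samples were not all prepared together.

After filtering weakly expressed genes, I will fit the raw counts in DESeq2 with batch and shock status, and report fold changes at a 5% false discovery rate. Eighteen patients will not support many covariates, and there is no reason to spend one on monocyte content. Pathway analysis can use the ranked results. I will put the sorting gate in the methods and start today.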